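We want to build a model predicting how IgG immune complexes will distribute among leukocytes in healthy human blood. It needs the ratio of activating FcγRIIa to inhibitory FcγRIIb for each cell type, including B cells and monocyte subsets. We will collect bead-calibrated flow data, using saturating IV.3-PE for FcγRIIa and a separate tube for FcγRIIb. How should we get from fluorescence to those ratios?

The numerator comes from saturating IV.3, which also binds FcγRIIb on B cells. Let A and B be the antibody counts corresponding to full labeling of FcγRIIa and FcγRIIb, and let f be the fraction of B that IV.3 picks up. The calibrated signal is then:

S = background + A + fB.

Subtracting a fluorescence-minus-one (FMO) control leaves A + fB, so the apparent ratio is A/B + f. The relative error is worst where FcγRIIa is scarce. Diluting IV.3 loses part of A, and f is not established for other cell types.

The solution is to push f toward zero. After Fc block, add 10 µg/mL unlabeled 2B6 N297Q, followed by saturating IV.3. This efficiently blocks B-cell staining and leaves FcγRIIa-rich monocytes unchanged. Then:

A ≈ blocked signal − FMO.

Measure B in its own tube without unlabeled 2B6, which would hide it.

Laboratories report differing results, so compare blocked and unblocked IV.3 tubes for each population. Feed the model ratios calculated from the blocked A and the separately measured B.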